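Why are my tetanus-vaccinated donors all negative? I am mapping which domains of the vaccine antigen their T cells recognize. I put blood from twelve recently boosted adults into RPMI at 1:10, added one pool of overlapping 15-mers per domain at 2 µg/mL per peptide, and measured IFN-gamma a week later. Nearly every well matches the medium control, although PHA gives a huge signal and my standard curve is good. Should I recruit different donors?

Replace the pools with low-endotoxin recombinant protein domains at 5 µg/mL, and keep your donors. Blood proteases probably break down short peptides before they can sustain a week-long response, so recognized antigens can look negative. PHA cannot reveal that loss. Save your pools for overnight assays or isolated PBMC. The explanation is unproven and other labs report mixed results, so try one known antigen in both forms, overnight and for seven days, with vaccinated and unexposed donors. If the peptides work only overnight, suspect the format.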